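Drug titrations are meant to reveal whether a variant of a DNA-cutting enzyme still responds to a drug that traps it on broken DNA. The usual measure is the dose giving half of that variant's maximum breakage. If the maximum collapses, the dose can look normal, and a resistant variant passes as sensitive.

Immunologists meet something similar when they divide the display of one protein fragment by the total amount of its carrier on the cell surface. A flood of fragments can raise that total too, probably because fragments are normally scarce, so the increase is understated. Both methods measure against something that is itself changing.

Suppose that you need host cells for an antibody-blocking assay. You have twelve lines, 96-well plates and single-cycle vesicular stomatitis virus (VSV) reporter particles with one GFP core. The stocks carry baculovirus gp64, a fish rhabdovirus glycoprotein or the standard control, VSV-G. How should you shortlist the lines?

A control invites you to judge every sample against it, but if it varies for reasons of its own, those reasons enter every score. Like the enzyme's maximum and the carrier total, VSV-G signal can move. It depends on its own entry as well as on the cell's support for the core. Tenfold poorer VSV-G entry inflates a ratio tenfold, while a pass-or-fail rule could discard your best host.

A line that resists VSV-G can be infected efficiently through another glycoprotein, probably because only VSV-G entry is blocked. Neither filter nor divide by it.

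1. Test every envelope on every line, with dose-matched envelope-free particles as background.
2. Keep a line if any envelope reproducibly exceeds background, since the core evidently works there.
3. Recheck negatives at 72 hours, and record lines that fail everything as unresolved.
4. At unsaturated doses and equal cell numbers, compare each stock with itself on one susceptible reference line.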